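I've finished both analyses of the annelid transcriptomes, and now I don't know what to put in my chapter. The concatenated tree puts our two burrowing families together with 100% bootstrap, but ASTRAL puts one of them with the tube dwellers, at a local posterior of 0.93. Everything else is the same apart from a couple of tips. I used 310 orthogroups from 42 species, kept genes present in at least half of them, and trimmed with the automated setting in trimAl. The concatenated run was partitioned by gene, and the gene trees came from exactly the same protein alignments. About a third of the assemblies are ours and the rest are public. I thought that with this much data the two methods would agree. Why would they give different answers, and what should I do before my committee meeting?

My best bet is a short internal branch, where rapid speciation left genes with different histories (incomplete lineage sorting) and little signal each. Concatenation forces one tree on all genes and can give 100% support to a small bias. ASTRAL allows for lineage sorting but suffers when gene trees are noisy, and 0.93 is only moderate support. The other main candidates are paralogues or cross-contamination, both common in transcriptomes, and model misfit, which partitioning by gene doesn't cure.

First, get the quartet frequencies for that branch (-t 8 in ASTRAL-III) and gene and site concordance factors in IQ-TREE. Three frequencies near a third suggest an effectively unresolved split. One leader with two similar minorities fits lineage sorting, while clearly unequal minorities suggest introgression or an artefact. Also collapse gene tree branches below 10% bootstrap and rerun ASTRAL, or use weighted ASTRAL, to reduce noise. This should take an afternoon.

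Next, compare each gene's log likelihood under the two topologies. If a handful dominate, inspect them for paralogues, misalignment and nearly identical sequences in unrelated species sequenced together, then fix those and rerun both methods. Check how many genes actually include both burrowing families and the tube dwellers, since 50% overall occupancy can hide poor coverage there, and repeat with just those genes. If time allows, run the concatenation under LG+C60+F+G with the PMSF approximation. If the burrowers separate, model misfit probably joined them, particularly if both have long branches. Two unusually slow families can also be left together by ancestral similarity when faster relatives are drawn elsewhere. If both have short branches, count unique substitutions at nearly invariant columns, using each family's slowest species. If they rank lowest, rates might explain the pairing, though it could still be real.

For the committee, bring both trees side by side with the quartet frequencies, and present any unfinished checks as your plan. In the chapter, lead with the backbone that both methods recover, and call this relationship unresolved unless the checks bring them into agreement. Discuss the origin of burrowing under both arrangements. One well-characterised conflict is a perfectly good thesis result.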